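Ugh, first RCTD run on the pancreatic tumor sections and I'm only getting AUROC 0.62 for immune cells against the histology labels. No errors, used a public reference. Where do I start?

Start by overlaying the summed immune weights and histology labels on the H&E, which helps separate three likely causes.

If lymphoid aggregates light up but stroma does too, suspect the labels, my first bet. Pancreatic stroma contains scattered immune cells that outlines miss. Rescore aggregates against clearly immune-poor regions, and correct any alignment offset. Outlines can also omit whole infiltrates, though that alone is unlikely to explain 0.62. Before counting unmarked hotspots as errors, have a pathologist grade them blind, shuffled with labeled and random spots.

If even aggregates are missed, check the setup and reference. For Visium, use full mode, raw counts and weights normalized per spot. Choose a pancreatic tumor reference including fibroblast, malignant, acinar, myeloid and lymphoid cells, with at least 25 cells per type.

If PTPRC, CD3D and LYZ are barely detected, counts are limiting, so pool neighboring spots.

Should it remain unclear, CD45 staining on an adjacent section gives you a fairer benchmark.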